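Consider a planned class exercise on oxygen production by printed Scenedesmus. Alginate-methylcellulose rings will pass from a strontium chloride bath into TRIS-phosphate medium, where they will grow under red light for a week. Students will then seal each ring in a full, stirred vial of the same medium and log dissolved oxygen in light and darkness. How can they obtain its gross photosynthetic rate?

In light, the oxygen slope reflects photosynthesis minus respiration. In darkness, it reflects respiration alone and is negative. Assuming equal respiration in both periods, gross rate = liquid volume × (light slope − dark slope).

Handling would erase the photosynthetic term within four days if the rings went straight from strontium into RPMI-based co-culture medium, which is why that route requires five minutes in TRIS-phosphate first. Here, TRIS-phosphate is already the first and only culture medium. Transfer the rings as planned, with no additional soak, and apply the formula.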